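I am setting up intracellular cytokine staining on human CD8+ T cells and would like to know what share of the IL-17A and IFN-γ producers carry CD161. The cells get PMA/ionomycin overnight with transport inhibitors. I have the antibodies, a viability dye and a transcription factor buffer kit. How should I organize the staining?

Put anti-CD161 in your intracellular cocktail. Strong activation depletes it from the membrane, apparently by drawing it inside, so a surface stain misses positive cells. Clone DX12 still works after Foxp3/transcription factor buffers, although other clones or buffers need validation.

Carry each donor's unstimulated cells through the same procedure. Stain for viability, then CD3 and CD8. Fix, permeabilize and block Fc receptors. Incubate with DX12 and both cytokine antibodies in permeabilization buffer for 30 minutes at 4°C, wash twice in it, and acquire. Use permeabilized fluorescence-minus-one controls for gating.

For each cytokine, divide the CD161+ producers by all CD8+ producers, and label the result as surface plus intracellular CD161.

Evidence on how much signal returns is limited. In a few donors, stain CD161 before fixation and after permeabilization in parallel tubes. Resting cells should give similar frequencies either way, while the later stain should bring the ratio of stimulated to resting frequencies nearer one. To establish CD161 status before activation, sort first.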